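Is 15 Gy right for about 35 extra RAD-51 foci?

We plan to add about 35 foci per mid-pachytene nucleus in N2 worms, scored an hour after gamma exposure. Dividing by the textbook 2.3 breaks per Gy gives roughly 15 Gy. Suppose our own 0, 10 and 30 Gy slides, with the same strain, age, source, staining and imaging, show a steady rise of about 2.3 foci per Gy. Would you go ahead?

Yes. That division causes trouble when a predicted break yield stands in for a focus yield that you haven't measured. N2 mid-pachytene nuclei can gain only about 0.7 foci per Gy over 10 to 30 Gy, leaving the calculated dose far too low. But labs get different results, which is why each should check, and your series is exactly that check. Your slope gives 15 × 2.3, or about 35 added foci. The dose also lies inside your measured range and below the 30 Gy limit for near-normal arm bias. Use 15 Gy.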